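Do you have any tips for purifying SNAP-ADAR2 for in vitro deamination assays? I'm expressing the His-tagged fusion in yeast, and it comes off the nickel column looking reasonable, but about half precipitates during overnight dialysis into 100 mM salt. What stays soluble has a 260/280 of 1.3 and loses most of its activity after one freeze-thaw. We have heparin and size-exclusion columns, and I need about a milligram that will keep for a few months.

Your prep is probably carrying yeast RNA, and the drop to 100 mM salt is making it aggregate. Clean protein should have a 260/280 near 0.6. I'd strip the nucleic acid, skip the overnight dialysis, and keep glycerol in throughout.

Lyse in 20 mM Tris pH 8, 750 mM NaCl, 5% glycerol, 20 mM imidazole and 1 mM TCEP with EDTA-free protease inhibitors. Wash the nickel resin with 10 to 20 column volumes containing 1 M NaCl, step down to 300 mM, and elute with 250 to 400 mM imidazole. Avoid RNase A, since carryover will ruin your assays.

Just before loading the heparin column, dilute the eluate gradually to about 150 to 200 mM salt with buffer containing 10% glycerol. Elute with a gradient to 1 M, and pool fractions with a 260/280 below about 0.7. Keep the flow-through, because protein still bound to RNA may not stick. If that happens, lengthen the high-salt wash or treat the next lysate with Benzonase before raising the salt.

If the gel shows contaminants or you suspect aggregates, run size exclusion in 20 mM HEPES pH 7.5, 250 mM KCl, 10% glycerol and 1 mM DTT, discarding the void peak. Try to finish within two days at 4 °C, and start with enough culture for 3 to 4 mg off the nickel column to allow for losses.

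Concentrate to about 1 mg/mL, bring the glycerol to 20%, and flash-freeze single-use aliquots for storage at −80 °C, where they should keep for months. Compare a thawed aliquot with unfrozen protein before freezing the whole batch. If activity still drops, try 50% glycerol at −20 °C. Dilute into assay buffer with 0.1 mg/mL RNase-free BSA just before use, counting the salt you carry over. Labeling with a fluorescent benzylguanine is a handy check on the SNAP domain, but only an editing assay confirms the deaminase survived.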